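When is it safe to say that something has worked? Imagine casting hair-thin channels in a plastic composite that softens in water. They reproduce the mold beautifully. But you still have to soak them and seal on a lid, and afterwards much of the depth is gone, along with the flow you predicted.

Now imagine fly larvae that can't make enough moulting hormone. Give them cholesterol and they moult once, probably because their weakened enzymes retain a little activity. You announce a rescue, but they stay small and stall. Both times, you judged before the hardest test.

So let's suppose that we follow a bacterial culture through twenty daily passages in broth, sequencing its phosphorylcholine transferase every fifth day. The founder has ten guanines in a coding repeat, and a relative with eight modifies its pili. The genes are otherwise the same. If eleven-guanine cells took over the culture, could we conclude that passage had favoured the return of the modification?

Notice that we would have watched one obstacle disappear and inferred that the whole process runs. That inference is too generous whenever another obstacle can remain. The restored frame is our well-cast channel, our first moult. Actually transferring phosphorylcholine is the sealing, or the rest of development. We might build a story about selection around a modification that these cells never make.

You see, eleven restores the frame without restoring the eight-base protein. It has one glycine more, and in one transferase that is enough to leave no detectable product. We don't know why. So write "frame restored, function unresolved". Then take several independent eleven-base isolates, recheck their repeats, and assay denatured pilus protein beside the active relative and the frameshifted founder. Make sure that the pilus protein is being made. Only if the modification consistently appears may you call eleven ON.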